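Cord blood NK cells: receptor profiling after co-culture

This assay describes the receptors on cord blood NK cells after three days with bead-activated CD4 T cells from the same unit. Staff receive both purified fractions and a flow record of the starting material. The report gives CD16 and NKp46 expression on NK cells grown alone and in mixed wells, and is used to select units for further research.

1. Confirm the purity of the NK fraction. Any T cells present will be labelled too.
2. Before combining the fractions, treat the NK cells with 5 µM CFSE for 10–15 minutes at room temperature, then quench and wash. This is the essential step, because NK cells can take on CD3 and weak CD4 staining in co-culture. A CD3−CD4− gate would profile only the remainder, probably missing those that touched T cells.
3. Plate both conditions from one labelled batch, so that dye exposure is equal. Add unlabelled NK wells to detect dye effects and T-only wells to show background.
4. Collect cells with EDTA and pipetting to break up pairs. Avoid FITC antibodies, since CFSE occupies that channel.
5. Report receptors on live, single, CFSE-positive cells. Check CD56, but retain CD3-positive and CD4-dim events, since the dye records which fraction they came from.
6. Log the share that a conventional gate would remove from each unit. The supporting evidence covers few donors, so its size in cord blood must be established locally.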